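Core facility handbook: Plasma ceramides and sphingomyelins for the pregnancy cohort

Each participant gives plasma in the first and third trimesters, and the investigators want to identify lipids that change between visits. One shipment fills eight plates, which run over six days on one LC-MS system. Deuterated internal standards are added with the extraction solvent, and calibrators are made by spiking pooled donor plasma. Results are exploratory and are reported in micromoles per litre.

1. **Run a full calibration series with every plate, at even intervals, and ideally one to finish.** Sphingolipid response ratios can shift despite co-eluting labelled analogues. A slope increase of 20% inflates results from an old curve by about 20%.
2. **Randomise visits across plates, adding about six pooled controls to each.** This separates trimester from run order.
3. **Fit R = a + bC per series, weighted 1/C.** R is area ratio and C is concentration. Require r² above 0.99 and at least six standards within 25% of nominal. One merged fit would retain any drift.
4. **Quantify every injection from the passing curve closest in time.** This step makes the correction. After confirming negligible blanks, use C = R/b, because the intercept includes donor lipid.
5. **Chart slopes and controls over time by class.** Drift varies, and some classes need no correction. Compare control coefficients of variation under single and nearest curves. Require 25% or less, without trends or steps.
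6. **Remeasure pairs lacking nearby curves or stable controls.** Interleaved replicates beside fresh calibrators remove the timing difference.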